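An analyst would naturally assume that selenite extracted from saline-washed algae came from inside them. Yet some clings to their surfaces and inflates the internal figure. Phosphate washes remove more of it, probably by competing for binding sites.

Likewise, a microscopist focusing on a cell membrane may take every tagged receptor detected for a surface receptor. The focus is far deeper than the membrane, so internal receptors contribute too. Both measurements credit a compartment with its neighbour's contents.

**Exercise**

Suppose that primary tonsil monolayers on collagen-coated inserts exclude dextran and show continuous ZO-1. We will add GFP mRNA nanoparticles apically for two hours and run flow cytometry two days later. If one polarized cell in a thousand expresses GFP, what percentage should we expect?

**Solution**

Flow also merges neighbouring compartments. The sheet corresponds to the algal interior or the membrane, and any unpolarized cells lying on it to the clinging selenite or internal receptors. They meet the dose first, so the reading may well exceed 0.1%, by an amount that only imaging can settle.

Dextran and junction tests miss such cells, and scoring the uppermost layer favours them. Locate every positive in XZ and YZ confocal views, and tally those sharing the junctional belt separately from those above it. Unlike surface selenite, overlying positives should not simply be discarded, because epithelia can expel cells after entry. Before calling them artifacts, compare overlying cell numbers on unexposed inserts, image earlier times and search apical washes for shed positives.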